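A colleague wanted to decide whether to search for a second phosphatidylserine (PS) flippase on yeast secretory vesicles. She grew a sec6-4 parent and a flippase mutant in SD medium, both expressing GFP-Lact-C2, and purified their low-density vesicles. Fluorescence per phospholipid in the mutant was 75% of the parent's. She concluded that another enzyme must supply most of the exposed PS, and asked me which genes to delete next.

The deletions should wait, because her ratio treats all fluorescence as PS. Vesicles with no PS also give a signal, which in SD can reach roughly two-thirds of the parent's. That estimate is provisional and depends on the medium, so she needs her own.

She should grow sec6-4 cho1Δ cells, which cannot make PS, with the same probe beside both strains, adding 1 mM ethanolamine to every culture. Rich medium should lower the background, provided her mutant survives the temperature shift in it. For each independent preparation, she should use fluorescence per phospholipid to calculate:

Relative exposed PS = (mutant − cho1Δ) / (parent − cho1Δ).

If her background is two-thirds, her 75% becomes 25%, and the known flippase could account for most of the exposure. This assumes equal background across strains and a linear response. Subtraction also magnifies error, so she should report uncertainty and test the mutant against both controls. If it matches cho1Δ, there is no detectable exposure for a second enzyme to explain. Before attributing the loss to flipping, she must also measure total vesicle PS.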